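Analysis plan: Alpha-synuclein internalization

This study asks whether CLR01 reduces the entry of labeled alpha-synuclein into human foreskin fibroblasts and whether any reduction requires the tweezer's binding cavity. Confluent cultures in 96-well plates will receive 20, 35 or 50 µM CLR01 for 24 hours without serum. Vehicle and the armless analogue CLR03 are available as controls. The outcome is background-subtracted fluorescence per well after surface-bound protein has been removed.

The conventional analysis would divide each CLR01 signal by that of equimolar CLR03, but this assumes that the control leaves cells healthy. In this culture system, CLR03 can impair MTT viability above 16.7 µM, while CLR01 is not expected to do so through 50 µM. Every planned denominator could therefore be too low, concealing inhibition.

Because support for that threshold is limited, we will first titrate both compounds under assay conditions at 5, 15, 20, 25, 35 and 50 µM. Each compound's ceiling will be the highest dose up to which MTT signal and nuclear count remain at least 90% of vehicle.

We will add 5 and 15 µM arms for both compounds. Specificity will be tested only between equal concentrations within both ceilings. A pair will be repeated at a lower dose if its CLR03 wells lose both cells and fluorescence.

Higher CLR01 doses will be analyzed against vehicle and reported with concurrent viability. An effect confined to those doses will be described as untested for cavity dependence.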